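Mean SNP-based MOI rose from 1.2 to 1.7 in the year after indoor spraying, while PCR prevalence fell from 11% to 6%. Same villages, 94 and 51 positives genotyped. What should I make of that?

I wouldn't read this as spraying having failed. Prevalence is the more direct measure, and it nearly halved. My best bet is that the MOI rise reflects a small, different set of remaining infections, though a change in genotyping or estimation needs excluding.

1. The infected population may have changed. Spraying prevents new infections but doesn't clear old ones, so those left may be concentrated in chronic carriers, poorly covered households or travellers. Compare years by age, village, symptoms, travel and season, and adjust for any differences.

2. The measurement may have shifted. Different batches, calling thresholds or parasite densities change how many heterozygous calls you get. Compare blanks, single-strain controls, missingness and Ct values, then recall both years with identical rules and model settings. Clustering by plate suggests contamination, so re-extract those samples.

3. A few samples may be driving the mean. With 51 positives, the rise amounts to about 25 extra clones, which six or seven complex infections could supply. So could two spurious estimates if you used THE REAL McCOIL's categorical method. At low transmission, a generous maxCOI occasionally lets single-clone samples score near the cap, especially those with many missing or minor-allele calls. If your highest estimates have few heterozygous SNPs, rerun both years with a locally realistic cap and a starting value within it. Compare the proportion polyclonal too, and bootstrap the difference, allowing for clustering by household or village.

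4. Transmission may be persisting or rebounding in a pocket. Polyclonal infections concentrated in one place, especially in young children who haven't travelled, would support this. Check spray coverage, timing and insecticide resistance there.

The quickest way to separate these is to plot each sample's fraction of heterozygous SNPs by year, coloured by plate and then by village. If MOI rose but heterozygosity didn't, suspect the model. If the rise is spread widely, retype about 15 samples from each year together, blinded and including the high values. If the gap disappears, it was technical. If it holds, the difference is in the samples.

Should it stay unexplained, deep sequencing of a few diverse amplicons will count clones more directly. Meanwhile, report both results with intervals, saying that infections were fewer but those remaining appeared more complex. Without unsprayed comparison villages, be cautious about attributing either change to spraying.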